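## When impaired mice finish first

When you use timed pole descent or beam crossing to assess motor function, impaired mice can finish faster than controls. This happens in two Huntington's disease models, on a vertical pole and a rising, narrowing beam. BACHD mice on the FVB/N background are faster than wild-type littermates on both tasks from 2 to 12 months, while slipping more on the beam. N171-82Q mice are faster on the pole at 6 and 10 weeks and on the beam at 6 weeks. At these ages, both models fall earlier from the rotarod. Reading shorter times as better coordination would therefore rank the impaired animals above healthy ones.

## Poor control or a hurry to escape?

One possible explanation is that poor motor control, such as sliding, shortens the trip. Another is that anxious mutants head straight for safety while wild-types pause and explore. BACHD mice are also heavier, but at 2 months they remain faster after weight correction.

## Check the direction on your own pole and beam

Results differ between labs, so check the direction in your own model, age and apparatus, using two-sided tests. Film mutants and littermates, score completion time, pauses, slips, slides and falls blind to genotype, and run the same animals on the rotarod. Slip counts alone can miss the impairment, as in young N171-82Q mice with the sexes pooled.

Faster times with more errors or a rotarod deficit mean that time alone misleads in your setup. Equal times with more errors mean that time misses the deficit. If mutants are faster, reanalyze without sliding trials, and separately with pauses subtracted. A gap that vanishes without slides points to sliding. One that vanishes without pauses means that controls pause more, but doesn't tell you why.

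## Where slower still means impaired

The faster finishes apply to mice tested in the morning at a single age, after rotarod, grip testing and one training day per task. Don't assume that they carry over to animals retested across ages, dark-phase testing or other strain backgrounds.

The usual expectation of slower descent holds in heterozygous zQ175 mice at 6 months and in N171-82Q males at 14 weeks, so direction can reverse with age within one model. R6/2, YAC128 and older N171-82Q mice can also cross beams more slowly. If your own mutants are slower even with pauses subtracted, the usual reading is reasonable. Rotarod latency keeps its usual direction even in the fast finishers.

## Deciding what a shorter time means

Establish the direction in your own setup before adopting completion time as an endpoint. Count a faster finish as better coordination only when errors and rotarod performance agree.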